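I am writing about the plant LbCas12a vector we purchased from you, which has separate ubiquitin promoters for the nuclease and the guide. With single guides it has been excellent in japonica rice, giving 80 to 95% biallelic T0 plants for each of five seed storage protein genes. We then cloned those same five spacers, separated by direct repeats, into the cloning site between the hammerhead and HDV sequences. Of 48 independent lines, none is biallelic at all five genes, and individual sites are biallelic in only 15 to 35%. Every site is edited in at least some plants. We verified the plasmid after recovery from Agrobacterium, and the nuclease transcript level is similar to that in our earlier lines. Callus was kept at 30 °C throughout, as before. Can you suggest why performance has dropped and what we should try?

The likeliest cause is the guide layout. Each single guide had its own ribozyme pair, whereas the five now share one. Although Cas12a can separate the guides itself, such arrays can edit poorly in rice even from a dedicated ubiquitin promoter, possibly because they yield less mature crRNA. Your checks argue against poor spacers, rearrangement, nuclease transcription and temperature.

We suggest the following, in order:

1. Give each repeat and spacer its own hammerhead and HDV pair, joined in tandem by Golden Gate assembly. This restores the processing that worked for you. Keep the separate guide promoter, since the ribozymes alone may not suffice. Sequence the whole plasmid, as the insert is repetitive.
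2. If you need a compact array, put it on the nuclease transcript with a direct repeat after the last spacer, and reorder any spacers predicted to disrupt repeat folding. Expect fewer complete knockouts than with the first option.
3. If editing remains low, split the guides between constructs of two and three, then cross or retransform.

Compact arrays do work well in some labs, so compare the designs in protoplasts first, including each single-guide plasmid and a pool of all five at equal total DNA. A pool that beats the array points to the layout, while a similarly weak pool suggests dilution or competition. Then confirm in at least 30 independent T0 lines, counting those biallelic at all five genes.

Please keep your best existing lines, since selfing or intercrossing may deliver all five knockouts. Check linkage first, because several rice storage protein genes are clustered, which makes alleles harder to combine and allows deletions between targets.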